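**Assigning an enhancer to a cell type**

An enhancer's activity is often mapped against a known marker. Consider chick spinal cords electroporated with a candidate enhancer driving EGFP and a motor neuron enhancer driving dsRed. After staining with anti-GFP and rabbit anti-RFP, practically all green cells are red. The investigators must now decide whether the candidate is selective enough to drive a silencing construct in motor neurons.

That decision requires that the green cells really contain dsRed. Some rabbit anti-RFP antibodies bind EGFP too, making even an unselective enhancer appear confined to marked cells. Red-only cells occur either way.

First process cords carrying only EGFP with the complete antibody mixture and identical imaging. Green cells of every brightness should lack red. Otherwise, assess selectivity using a validated replacement stain or native dsRed in sections without anti-RFP, remembering that native fluorescence can miss weak expression. This cross-reaction is poorly characterized in tissue, so the control must decide whether it applies.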